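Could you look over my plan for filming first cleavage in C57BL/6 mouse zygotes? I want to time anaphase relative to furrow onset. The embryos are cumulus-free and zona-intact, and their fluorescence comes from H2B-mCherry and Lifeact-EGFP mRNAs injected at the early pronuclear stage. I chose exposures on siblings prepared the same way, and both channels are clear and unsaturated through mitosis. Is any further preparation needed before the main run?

You can go ahead with the embryos as they are. Preparation would deserve another look if you were bathing zygotes in SPY555-DNA and SPY620-Actin. Those dyes reportedly label much more strongly after the zona is dissolved with acid Tyrode's, and exposures then need choosing afresh. Your reporters are translated inside the cell from injected mRNA, so their brightness does not depend on uptake from the medium. Stripping the embryos would only add acid exposure and make them sticky and fragile.

Keep the injection dose and expression time the same as in your pilot, and exclude embryos damaged by injection. Mount the rest in equilibrated KSOM under mineral oil at 37°C and 5% CO₂. Use the exposures you already chose, because they came from matching embryos and accommodate condensed chromosomes.

Record at a fixed interval, then subtract the time of first chromosome separation from the time of first furrow indentation for each embryo. Culture some uninjected siblings and some injected but unimaged ones alongside, so you can tell whether injection or illumination impairs cleavage.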